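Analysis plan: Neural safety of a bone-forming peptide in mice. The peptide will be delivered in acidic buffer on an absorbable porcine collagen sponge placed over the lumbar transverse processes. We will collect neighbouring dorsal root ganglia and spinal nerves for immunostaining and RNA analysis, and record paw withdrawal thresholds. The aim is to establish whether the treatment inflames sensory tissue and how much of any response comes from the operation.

Groups. Mice will be randomised to surgery alone, sponge with buffer, or sponge with peptide, all with identical surgical exposure. Naive mice will supply the baseline. Surgery alone is the essential comparator, because buffered collagen can recruit macrophages to ganglia and nerves that it probably does not contact. Omitting this group would assign the implant's effect to the operation.

Sampling. We will collect tissue on days 1, 3 and 7 to cover early injury signalling, inflammatory transcription and later macrophage accumulation, respectively.

Measurement. The primary outcome is CD68-positive cells per tissue area on day 7, counted separately in ganglion and nerve and averaged within each mouse. Bulk CD68 mRNA is secondary because it can obscure differences that counts reveal.

Contrasts. Each outcome will yield three estimates with confidence intervals:

- The surgical effect equals surgery alone minus naive.
- The implant effect equals buffer sponge minus surgery alone.
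- The added peptide effect equals peptide sponge minus buffer sponge.

Attribution. ATF-3 and macrophages will be interpreted independently. Surgery can produce the full ATF-3 response while accounting for only part of the infiltrate, so a joint rise above baseline does not demonstrate a shared cause. If the sponge increases counts at comparable ATF-3, we will reject surgical injury as a sufficient explanation.

Harm. We will compare macrophage timing with withdrawal thresholds and inflammatory gene expression. Accumulation after sensitivity subsides, without inflammatory gene enrichment, may reflect resorption or repair.

Limits. Existing evidence is narrow and concerns bovine collagen in rats, so we will estimate the effect afresh and will not extrapolate to implants within the disc space. Separating collagen from buffer would need a saline-soaked sponge, and testing interaction would need peptide without sponge. If surgery-only samples are lost, we will name the implant as a likely contributor that cannot be distinguished from surgery.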